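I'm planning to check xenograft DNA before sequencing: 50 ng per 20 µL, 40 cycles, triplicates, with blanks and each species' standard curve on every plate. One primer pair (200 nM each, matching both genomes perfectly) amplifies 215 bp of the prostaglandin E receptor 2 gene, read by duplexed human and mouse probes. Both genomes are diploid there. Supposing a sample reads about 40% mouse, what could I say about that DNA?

Let's start with what goes into the tube. We have roughly 15,000 copies of the locus in 50 ng, so about 6,000 would be mouse and 9,000 human. Both are comfortably measurable.

Could sharing primers distort that ratio? We have perfect primer matches and equal product lengths, so efficiencies should be similar, and the separate standard curves account for modest differences. Competition becomes important as reagents run low, mainly when one template is so rare that it reaches threshold after the other has plateaued. Our templates are only about 0.6 cycles apart, so both should cross during exponential amplification. Turning a true 20% into 40% would need a nearly threefold bias, which is implausible here.

We should also distinguish genome copies from DNA mass. Both genomes are diploid at this locus, and the mouse genome is only slightly smaller, so 40% by copies is roughly 37% by mass. If our standards are in nanograms, that difference is already included.

With clean blanks and good curves, we can say that roughly 40% of this DNA is mouse and 60% human. For whole-genome sequencing, we should expect a similar split of reads, filter against both references, and sequence about 1.7 times as much to reach the intended human depth.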